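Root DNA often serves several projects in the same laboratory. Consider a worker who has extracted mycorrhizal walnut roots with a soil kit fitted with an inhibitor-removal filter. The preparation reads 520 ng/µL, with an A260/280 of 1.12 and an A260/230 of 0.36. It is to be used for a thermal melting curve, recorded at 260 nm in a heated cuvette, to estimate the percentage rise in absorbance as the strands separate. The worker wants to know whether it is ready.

The decisive detail is that the experiment itself measures absorbance at 260 nm. The preparation should be purified further, just as its ratios suggest.

Poor ratios can be a false alarm in endpoint PCR of a short, multicopy target. There, ultraviolet-absorbing contaminants may leave the polymerase unaffected at working dilution, and a trial reaction should come before rejection. In a melting experiment, those contaminants contribute directly to the signal. They raise the starting absorbance and so shrink the apparent percentage increase. Dilution cannot help, because it lowers the DNA and the background together.

The worker should therefore extract fresh root, adding a predigestion with proteinase K and β-mercaptoethanol, and allow two to three hours. RNA should be removed, and the DNA cleaned further if necessary, until A260/280 is near 1.8 and A260/230 approaches 2.0. Agreement between absorbance and a fluorescent DNA assay provides a useful final check. The curve can then be recorded against a matching buffer blank in the normal way.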